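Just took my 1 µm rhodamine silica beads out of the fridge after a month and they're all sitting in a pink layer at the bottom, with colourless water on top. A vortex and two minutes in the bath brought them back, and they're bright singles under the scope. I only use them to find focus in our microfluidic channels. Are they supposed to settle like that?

Yes, that is completely normal. Silica is about twice as dense as water, so 1 µm beads sink a few centimetres a day. The colourless water suggests that the dye has stayed in the beads, and bright singles show that they have redispersed properly.

Keep them dark in the fridge, avoid freezing, and vortex and sonicate before use as you did. They will also settle within minutes in a channel with no flow, which makes them a handy marker for the channel floor.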